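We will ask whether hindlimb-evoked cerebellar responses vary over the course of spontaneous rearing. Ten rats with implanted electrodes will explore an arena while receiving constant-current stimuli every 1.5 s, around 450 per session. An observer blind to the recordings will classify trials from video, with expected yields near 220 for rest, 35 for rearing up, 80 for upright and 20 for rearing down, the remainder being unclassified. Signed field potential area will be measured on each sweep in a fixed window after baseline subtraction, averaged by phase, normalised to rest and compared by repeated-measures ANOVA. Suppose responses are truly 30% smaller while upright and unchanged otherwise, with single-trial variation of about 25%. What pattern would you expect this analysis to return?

Let's put the trial counts on the board, since 220 at rest against 20 for rearing down looks lopsided. Could that manufacture a difference? It could if we measured the peak or rectified area of an averaged trace, because leftover noise inflates those more when there are fewer sweeps. But we are taking signed area in a fixed window, which is linear. Zero-mean noise averages towards zero at any trial count, so fewer trials cost us precision without shifting the expected mean.

How much precision? With 25% variation, each rat's standard errors are roughly 1.7% for rest, 4.2% for rearing up, 2.8% or less for upright and 5.6% for rearing down. Our denominator is therefore well measured, and ratio bias is negligible. Across ten rats, the normalised means carry sampling errors of roughly 1 to 2 percentage points, plus any real differences between animals. That is tiny beside a 30-point drop.

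We also have unequal variances, with rest fixed at 100% by normalisation, so sphericity is doubtful. A Greenhouse–Geisser correction deals with that and won't threaten an effect this large.

We should therefore recover the true pattern: rest at 100%, rearing up near 100%, upright near 70% and rearing down near 100%, with the widest error bar on rearing down. The ANOVA should show a strong phase effect, with upright below each of the other three and no systematic differences among those.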